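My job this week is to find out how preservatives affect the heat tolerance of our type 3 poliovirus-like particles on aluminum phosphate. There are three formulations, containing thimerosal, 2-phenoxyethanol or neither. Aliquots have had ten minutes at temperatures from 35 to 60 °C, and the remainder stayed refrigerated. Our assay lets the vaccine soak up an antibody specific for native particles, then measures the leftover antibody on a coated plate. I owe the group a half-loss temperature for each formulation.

The choice that matters most is what counts as 100%. Using the preservative-free material throughout would save wells, but thimerosal stays in the supernatant and lands on the plate. Even without heating, it can lower the maximum optical density (OD) and change the slope, probably through the coating antigen or antibody. Low OD looks like plentiful antigen, so I could miss real damage. Nobody has pinned down the size of that error, and normalizing afterward may not remove it. I need three unheated references, each identical in composition to its heated samples.

First, I'll set coating and antibody levels by checkerboard titration and choose a dilution step between 1.5- and 2.2-fold that spans the curve.

Next, I'll compare the three unheated curves without constraints. I expect little distortion from phenoxyethanol at up to 1%, but the evidence is narrow, so I should look.

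For the run, each 4 °C reference goes beside its heated aliquots. I'll block the suspensions 1:1 in casein with 0.05% Tween-20 for an hour, dilute them identically, add antibody and rotate overnight at 4 °C. After three minutes at 1,600 × g, I'll assay the supernatants.

I'll fit each reference to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), with x as nominal antigen concentration. Its top, bottom and slope get locked for that formulation alone. Percent remaining is then 100 × reference EC50/heated EC50, and I can interpolate the temperature where it crosses 50%.

Before trusting this, I want heated curves that follow their reference's shape, 80–120% recovery of known dilutions and relative standard deviations no higher than 20% in all three formulations. Values below roughly a quarter of nominal may be unquantifiable.

Thimerosal may truly cost several degrees of stability, and matching will still reveal that. Day-to-day drift can be a few degrees too, so everything goes in one run. Matching does hide damage done immediately on adding preservative, so I'll keep the plain arm for comparison and test antigen-free placebos for interference.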